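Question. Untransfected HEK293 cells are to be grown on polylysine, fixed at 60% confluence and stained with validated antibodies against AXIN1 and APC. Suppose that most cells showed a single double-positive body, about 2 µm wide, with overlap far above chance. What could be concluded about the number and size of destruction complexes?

Model answer. "Untransfected" describes only what the experimenter did. A line established with viral genes already contains foreign proteins, which can rearrange its own even at normal abundance.

HEK293 makes adenoviral E1B-55k, which can draw AXIN1, APC, DVL2 and tankyrase into one perinuclear aggregate of 1–4 µm. The result would therefore establish only that AXIN1 and APC share a location. Inferring one giant complex per cell could exaggerate size and overlook dispersed complexes too small to resolve.

Neither does position prove an artifact, and findings differ among laboratories, so these cells must be tested. Co-stain E1B-55k, make a three-dimensional mask with its holes filled, and count overlapping bodies apart from other foci in at least 100 cells. Bodies that depend on E1B-55k should become scarcer about 72 hours after treatment with either of two independent siRNAs. Confirm any claim about native complexes in cells lacking E1B-55k.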